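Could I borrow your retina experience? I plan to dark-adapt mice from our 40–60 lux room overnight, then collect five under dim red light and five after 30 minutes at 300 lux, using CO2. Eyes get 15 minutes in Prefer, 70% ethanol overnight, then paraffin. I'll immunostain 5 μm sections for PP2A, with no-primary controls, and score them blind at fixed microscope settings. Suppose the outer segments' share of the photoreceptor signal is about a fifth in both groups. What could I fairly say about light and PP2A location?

A rod in this experiment spends the night in darkness, receives either dim red light or 30 minutes of illumination, and then passes through a few minutes of hypoxia before fixative arrives. The question is whether that final interval could erase a difference. The familiar bulk movements of arrestin and transducin take several minutes to tens of minutes, and reversal in darkness is generally slower. Prompt enucleation should therefore preserve most of a comparable shift. Dark-adapted eyes should remain under red light through fixation, because the retina initially remains responsive.

Fifteen minutes in Prefer is brief, so incompletely fixed protein might move or wash out. However, the mouse eye wall is thin, photoreceptors lie close beneath it, and ethanol continues immobilising protein. Some loss is possible, but complete erasure of a large difference is unlikely if the layers are well preserved.

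The stimulus also limits the claim. Rods respond strongly at 300 lux, but some translocations have high thresholds, and retinal exposure depends on pigmentation and pupil size. Staining adjacent sections for arrestin or transducin would show whether a known movement was triggered and preserved.

A fair statement is that about a fifth of photoreceptor PP2A immunoreactivity lay in the outer segments, with no detectable redistribution after 30 minutes at 300 lux compared with overnight darkness. The confidence interval for the difference indicates how large a shift is excluded. This leaves open brighter light, other times, movement of a minor PP2A subpopulation, and changes in activity or membrane binding within a compartment.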